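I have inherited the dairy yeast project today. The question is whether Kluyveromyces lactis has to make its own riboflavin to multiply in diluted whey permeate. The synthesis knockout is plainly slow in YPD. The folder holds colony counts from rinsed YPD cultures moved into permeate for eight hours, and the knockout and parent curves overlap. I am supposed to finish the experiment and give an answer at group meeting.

What could those cells have done with no fresh riboflavin at all? Flavins work catalytically, and rinsing does not remove them from inside a cell. A starting content Q allows roughly log2(Q/Qmin) doublings, where Qmin is the minimum needed in permeate. Eight hours allows only a few divisions. I am tempted to assume that slow cells in YPD are already empty, but YPD may simply demand more flavin.

So the starter culture is what I must change. I will verify the requirement in synthetic medium and find a riboflavin level that lowers final density without killing cells. Leaving it out would give me no usable culture. Knockout and parent will each get a low and a generous version of that medium, then go into permeate with or without a separately titrated riboflavin supplement. I will count for many more generations.

Failure confined to the depleted knockout, and cured by supplement, would point to stored flavin behind the old curves. Sustained normal growth would justify investigating supply from whey. I am extrapolating from one bacterium and another cofactor, so these controls must decide.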